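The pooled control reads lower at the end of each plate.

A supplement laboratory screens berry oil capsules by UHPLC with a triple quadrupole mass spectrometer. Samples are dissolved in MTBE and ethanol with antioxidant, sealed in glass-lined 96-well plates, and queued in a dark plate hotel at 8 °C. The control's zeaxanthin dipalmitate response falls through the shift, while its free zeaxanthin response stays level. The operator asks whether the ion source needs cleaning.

The telling detail is that the very apolar diester fades in a cold compartment while its free form does not. It is probably crystallizing, which can happen despite MTBE, darkness, and antioxidant. Cleaning the source cannot restore material that the needle never collects.

**Confirm the cause.** The pattern alone is not proof. Let the sealed plate reach room temperature, mix, and reinject the control. A rebound supports precipitation. If an absorbance detector is fitted, a parallel fall at 450 nm also argues against the source.

**Correct the temperature.** Set both the hotel and the injector compartment to 20 °C, and keep the antioxidant for protection against oxidation. Prepare the affected samples again, because losses can reach tens of percent within hours and may differ between wells.

**Verify the fix.** Sample the most concentrated preparation every hour for a full shift. Fit response against hours and express drift as 100 × slope / intercept. If a downward trend persists, dilute, or increase MTBE as far as peak shape permits. Assess repeatability only after the trend is gone.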